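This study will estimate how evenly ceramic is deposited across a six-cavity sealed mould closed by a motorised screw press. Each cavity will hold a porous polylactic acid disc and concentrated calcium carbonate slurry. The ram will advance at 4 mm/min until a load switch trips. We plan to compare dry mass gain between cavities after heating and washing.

Ram speed will be settled before cavities are compared. In moulds that release some water, 1–5 mm/min gives sparse coatings despite reaching the set load, and uptake increases until about 100 mm/min. A sealed mould may behave differently, so we will check.

A few discs will be pressed at 5, 100 and 200 mm/min to one load below yield, then heated, washed and weighed identically. Should all be sparse, we will first try altering the heating. The cavity comparison will use a speed at which mass gain has stopped rising.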